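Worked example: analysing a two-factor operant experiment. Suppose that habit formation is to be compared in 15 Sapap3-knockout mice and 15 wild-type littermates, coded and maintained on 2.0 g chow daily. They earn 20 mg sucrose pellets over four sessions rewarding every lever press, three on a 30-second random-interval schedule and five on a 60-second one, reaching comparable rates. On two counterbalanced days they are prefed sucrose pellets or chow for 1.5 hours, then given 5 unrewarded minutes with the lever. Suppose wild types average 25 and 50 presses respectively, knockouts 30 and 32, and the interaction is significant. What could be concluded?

I picture a hungry mouse spending 90 minutes with unlimited food, then being carried to the lever. A brief transfer and five-minute test should leave its satiety intact. No pellets arrive, so it must act on what it remembers and currently wants. The wild types press half as much after sucrose, showing that the procedure works and that training has left them goal-directed.

Would a knockout arrive in the same state? Sapap3 knockouts groom excessively, which could interrupt eating or pressing. But to escape devaluation, a food-restricted mouse would have to eat very little for an hour and a half, despite having worked normally for those pellets. That seems unlikely, although weighing the food would settle it. Nor do about 30 presses suggest a floor, since wild types go lower.

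I also notice that the genotypes differ mainly after chow. A knockout might feel equally sated for both foods and press equally without any habit. That would require an almost complete loss of food-specific satiety, which nothing else here suggests. Habitual pressing need not be high, either, since both meals reduce hunger.

I would conclude that knockouts are less sensitive to outcome devaluation, with a reduction of about 6% against 50%, consistent with greater reliance on habit after this training. Comparable prefeeding intake and a post-test choice showing rejection of the prefed food would secure that interpretation. The result would not distinguish stronger habits from weaker goal-directed control, or show that habits formed faster.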